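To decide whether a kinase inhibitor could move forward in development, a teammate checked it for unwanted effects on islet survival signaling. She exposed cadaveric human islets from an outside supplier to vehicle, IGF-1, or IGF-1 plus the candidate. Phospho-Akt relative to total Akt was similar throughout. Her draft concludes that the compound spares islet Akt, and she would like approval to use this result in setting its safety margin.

These data cannot support a margin. IGF-1 did not raise phospho-Akt, so the candidate had no response to suppress. This is a recognized difficulty with transported human islets, including those from non-diabetic donors, in which overactive mTOR/S6K1 can disable the IRS proteins linking receptor to Akt.

She should restore the response and then challenge it. Have her incubate recovered islets for 90 minutes with 100 ng/mL IGF-1 and MSDC-0160, a sensitizer that reduces mTOR activity. She should pilot 10, 20 and 50 µM beside vehicle and each single agent, keeping the lowest concentration that clearly increases both Thr308 and Ser473. For every donor, the fold response is the treated phospho-Akt/total Akt ratio divided by the vehicle ratio. The combination should beat IGF-1 alone, and LY294002 pretreatment should eliminate the rise.

Only then should she titrate her candidate against the combination. Not every laboratory sees this resistance or its reversal, so her pilot must demonstrate a usable response. Until it does, the report should call the effect on Akt undetermined.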